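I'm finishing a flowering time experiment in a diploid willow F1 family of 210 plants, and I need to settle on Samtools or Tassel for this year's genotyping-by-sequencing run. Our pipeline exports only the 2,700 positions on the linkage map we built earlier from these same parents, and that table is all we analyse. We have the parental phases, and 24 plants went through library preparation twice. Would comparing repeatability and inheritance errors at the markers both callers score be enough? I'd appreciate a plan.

Yes, that will be enough. I would ask for more if you were keeping newly discovered SNPs. A caller that is too ready to declare heterozygotes makes monomorphic sites look like rare variants, and it can do so on a large scale while performing well at true markers. You would then have to group every site by heterozygosity and allele frequency to see the damage. Your export contains only positions already mapped from these parents, so those false sites have no way into your analysis.

Here is how I would run your comparison.

1. Take out failed libraries and any plants that do not belong to the cross. Use the same remaining plants for both programs.

2. Make filtered tables at a series of genotype quality cutoffs, such as 10, 20, 40, 60 and 99. In each, keep markers called in about 80% of plants or more, and note the total number of calls.

3. At markers scored by both programs, compare the duplicate libraries. Divide the conflicting genotypes by the number called in both copies.

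4. At the same markers, count offspring genotypes that the known parents could not produce, and divide by all offspring calls.

5. Plot each rate against the calls retained. Pick the program and cutoff with the lower error at a yield that covers your linkage groups well. The cutoffs giving that yield may be quite different for the two programs.

6. Use your map order and phases to look for single markers that switch parental haplotype and immediately switch back. Over short distances these are usually miscalls, including some that are repeatable and obey inheritance rules.

If the two programs come out about even, keep whichever is easier to maintain and move on to the flowering time scan.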